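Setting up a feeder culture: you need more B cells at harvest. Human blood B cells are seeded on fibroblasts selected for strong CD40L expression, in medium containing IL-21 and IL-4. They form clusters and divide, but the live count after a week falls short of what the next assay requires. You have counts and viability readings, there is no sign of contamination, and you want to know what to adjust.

Suspect the IL-4 first. Although it is often added for survival, even 1 ng/mL can lower viability and yield in these cultures, and strong CD40L expression worsens the loss. Increasing either signal may therefore leave you with fewer cells.

1. If you only need cell numbers, remove IL-4 and use about 10 ng/mL IL-21 alone. Check whether the feeders secrete IL-4, which can cost about half the harvest. Extra IL-21 or BAFF is unlikely to help much in the first week.
2. If you need IgE, seed about 4,000 low-expressing feeders with 1,000 B cells per well of a 96-well plate. Titrate IL-4 from 0.1 ng/mL, give it only at seeding, and replenish just IL-21.
3. Test the diagnosis by crossing IL-4 absent or present, low or high CD40L expression, and two feeder densities. Randomise replicate wells and include several donors.
4. On your intended harvest day, measure absolute live B-cell counts, viability and any required isotype. Timing matters because strong feeders delay IgE but can catch up late in the second week.
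5. Code each factor as −1 or +1, fit main effects and interactions, and drop unsupported terms. For IL-4 (A) and expression (B), use y = b0 + b1·A + b2·B + b12·A·B. Switching to strong feeders changes the response by 2(b2 + b12·A), and a negative b12 indicates antagonism.
6. Plot individual wells coloured by feeder, separately with and without IL-4.
7. Refine influential doses in a three-level Box–Behnken design with squared terms, then confirm the recipe in new donors.

The evidence covers few feeder clones and says little about donor variation, so check the ranking of your own lines. IL-4 may still help without IL-21 or with B-cell receptor stimulation.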